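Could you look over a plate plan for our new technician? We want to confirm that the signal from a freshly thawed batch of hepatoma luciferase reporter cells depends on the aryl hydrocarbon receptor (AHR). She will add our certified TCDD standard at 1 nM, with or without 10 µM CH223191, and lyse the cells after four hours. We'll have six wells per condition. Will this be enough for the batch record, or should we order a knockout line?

Your plan is enough, and you can leave the knockout line unordered. The antagonist can mislead with an agonist such as SU5416. At 100 nM in a four-hour hepatoma assay, that compound can keep nearly all its activity despite CH223191, even though the response requires AHR. Laboratories differ on that result, which is why blockade should be checked locally, and why weak blockade calls for cells with and without functional receptor.

Your agonist, however, is 1 nM TCDD, read at four hours in hepatoma cells. CH223191 is known to inhibit that response, and your plate doubles as the local check.

Have her set up vehicle, antagonist alone, TCDD alone and TCDD plus antagonist, keeping the solvent concentration equal throughout. Measure viability in matching wells. Subtract the vehicle mean from the TCDD mean, subtract the antagonist-alone mean from the combination mean, and compare the two increases. Should TCDD escape inhibition, inspect the antagonist stock, dilutions and cells. When induction falls clearly and the cells stay healthy, record the response as AHR-mediated and release the batch.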